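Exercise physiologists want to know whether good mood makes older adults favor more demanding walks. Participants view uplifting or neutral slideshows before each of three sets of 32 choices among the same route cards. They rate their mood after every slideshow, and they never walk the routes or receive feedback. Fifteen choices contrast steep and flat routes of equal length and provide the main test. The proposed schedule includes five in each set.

Repeated mood inductions can keep shifting ratings even as their effect on choices drops from set to set.

Question 1. What might the proposed schedule cost?

It could erase a third to a half of the group difference, because ten of the fifteen key choices come late.

Question 2. What should replace it?

Present all fifteen after the first slideshow, postpone secondary choices, and preregister the first-set contrast.

Question 3. Is the decline certain?

No, it rests on little evidence. Check by piloting counterbalanced routes and plotting the group difference in choices for each set.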